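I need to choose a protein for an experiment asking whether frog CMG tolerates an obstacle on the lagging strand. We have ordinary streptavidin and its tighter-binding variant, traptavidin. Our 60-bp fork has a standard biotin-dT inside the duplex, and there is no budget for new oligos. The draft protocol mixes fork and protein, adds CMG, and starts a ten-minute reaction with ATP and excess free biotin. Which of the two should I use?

Traptavidin suits this fork. Once free biotin is present, streptavidin comes off standard biotin-dT in a duplex with no help from a helicase, so I could mistake an empty site for bypass. A PEG4 spacer would greatly reduce that loss, but it means buying new DNA.

Tighter binding does nothing for the draft's other weakness. In fly and yeast CMG assays on short forks, traptavidin present during loading can cut unwinding by half. Frog CMG may behave similarly, and one endpoint wouldn't distinguish that from stalling.

My sequence will therefore be bare fork with CMG and ATPγS, then traptavidin, then ATP with biotin. A pilot gel shift will set the saturating dose and time. With the lagging strand labeled, I'll look for equal bound fractions with and without free biotin, which shows that the obstacle was there before unwinding.

I'll add lanes with no traptavidin, with traptavidin first, and with bound duplex plus biotin but no helicase, all at matching time and temperature. Provided it stays bound, I'm using traptavidin and adding it after CMG.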